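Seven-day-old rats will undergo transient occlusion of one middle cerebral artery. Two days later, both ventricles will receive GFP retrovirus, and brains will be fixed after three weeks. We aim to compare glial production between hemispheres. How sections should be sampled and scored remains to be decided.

Comments: The population available for scoring is created after the lesion. Whenever treatment reduces a reference, fractions overstate amounts, much as an inhibitor that depletes its kinase inflates the phosphorylated-to-total ratio. Here, a reduced GFP total could make unchanged glial output look increased.

After neonatal hypoxia-ischemia, injection at this interval labels fewer cells on the injured side, probably because infectable progenitors die while stem cells expand. Arterial occlusion may do likewise, so check:

1. Harvest a pilot 48 hours after injection and calculate R, injured divided by contralateral labeled cells.
2. Sample about 1/R times as much injured tissue.
3. Remeasure R in the scored region at three weeks, correcting for sampling.
4. Report fractions and counts, multiplying each fate's fold change in share by that final R.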